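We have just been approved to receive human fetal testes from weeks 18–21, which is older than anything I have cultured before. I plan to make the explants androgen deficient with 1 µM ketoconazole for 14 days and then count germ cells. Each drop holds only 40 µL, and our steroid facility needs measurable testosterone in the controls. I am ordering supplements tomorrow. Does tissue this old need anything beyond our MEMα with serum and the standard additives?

Your medium is fine as it stands. Order hCG, but use it only in its own arm, at 1 IU/mL, to demonstrate responsiveness. Supplying it throughout to lift the controls could erase the deficiency you need. Instead, save all seven 48-hour harvests from each explant in one tube, which should give enough testosterone even at these ages. Before counting cells, look for a reduction of a third or so against donor-matched vehicle. Reports on hCG conflict, so use spare fragments to see whether ketoconazole still works when it is present.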